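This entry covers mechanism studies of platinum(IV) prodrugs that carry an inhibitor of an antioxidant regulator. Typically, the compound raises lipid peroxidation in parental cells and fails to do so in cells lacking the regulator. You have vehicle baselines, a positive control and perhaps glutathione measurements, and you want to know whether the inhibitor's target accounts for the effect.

1. Record only that the knockout lacks the response. The deletion may hinder the reduction that frees both payloads, and neither a high baseline nor assay headroom excludes this.
2. Dose each genotype with vehicle and matched prodrug, cisplatin, ligand, and cisplatin plus ligand. Cisplatin bypasses reduction, whereas ligand-free Pt(IV) still requires it.
3. Measure uptake and release in each genotype, because this decides the interpretation. Use total cellular platinum for uptake and LC-MS of intact prodrug and liberated ligand for release. Take several time points, since activation may merely be late.
4. Treat glutathione as context. Protein cysteines can do the reducing, so its level neither proves nor excludes an activation defect.
5. Compare the lines. Lower uptake signals a delivery problem, and lower release at equal uptake signals impaired activation. When both are comparable and the assay has headroom, the lost response supports target dependence.
6. Check your own compound, because published findings on reductants are mixed. Deplete parental glutathione with buthionine sulfoximine and repeat step 3, as viability cannot measure activation.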